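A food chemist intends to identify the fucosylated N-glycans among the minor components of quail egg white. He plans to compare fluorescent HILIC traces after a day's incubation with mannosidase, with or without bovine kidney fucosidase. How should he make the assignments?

**How does a digest make a peak vanish?** Removing any sugar can shift a glycan's retention, so disappearance alone doesn't identify the sugar removed.

**Why does that matter here?** In tsetse saliva, minor fucose-free glycans ending in GlcNAc partly survive mannosidase but vanish when this fucosidase joins it overnight. He should check for that risk in egg white.

**What should he do?** He should run β-N-acetylglucosaminidase alone against an undigested control to detect terminal GlcNAc, then analyse undigested material by mass spectrometry. He should assign fucose only where the composition includes its 146 Da.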